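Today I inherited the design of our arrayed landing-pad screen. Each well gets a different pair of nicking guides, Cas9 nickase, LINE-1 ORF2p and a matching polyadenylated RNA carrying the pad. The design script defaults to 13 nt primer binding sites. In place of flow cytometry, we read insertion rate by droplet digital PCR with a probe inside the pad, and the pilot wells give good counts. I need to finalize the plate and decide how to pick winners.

An internal probe will count a pad whether its ends are right or wrong, so droplets alone cannot pick my winners. The end I distrust is where the first strand starts. ORF2p binds poly(A) preferentially and will extend an imperfectly paired flap, which seems to let it prime on the tail despite a perfect site nearby. The script's default could spoil about half of those junctions while leaving the opposite ones nearly perfect.

My main change is to set both sites to 30 nt. That could lift clean reads to around 80% without much effect on counts. I won't use 50 nt, since insertion can fall.

For promising wells, I will sequence the two junctions separately in independent repeats and divide indel-free reads by all reads passing quality filters. My size selection must keep products tens of bases longer or 40–80 bp shorter. Extra sequence from between the first-strand site and the tail argues for lengthening that site, while other persistent errors argue for new guides. The length rule has little testing across loci, so I will rank on measured accuracy and rate together, then verify finalists with spanning long reads.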